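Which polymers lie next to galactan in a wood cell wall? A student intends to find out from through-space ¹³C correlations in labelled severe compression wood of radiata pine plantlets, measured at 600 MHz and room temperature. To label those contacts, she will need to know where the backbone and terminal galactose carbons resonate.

The natural starting point is INADEQUATE, but here it distinguishes only about a third of galactan's carbons.

In cross-polarisation proton-driven spin diffusion, 30 ms mixing spreads magnetisation mainly within residues. A galactose C4 slice therefore contains that residue's pattern plus background. Assuming identically recorded opposite wood approximates this background, compression − k × opposite leaves galactose.

Subtract at 78.5 ppm (backbone) and 69.5 ppm (terminal). Set k by matching cellulose at 89 ppm, then vary it. The differences supply shifts, not amounts. Label contacts using only complete patterns that hold their positions.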